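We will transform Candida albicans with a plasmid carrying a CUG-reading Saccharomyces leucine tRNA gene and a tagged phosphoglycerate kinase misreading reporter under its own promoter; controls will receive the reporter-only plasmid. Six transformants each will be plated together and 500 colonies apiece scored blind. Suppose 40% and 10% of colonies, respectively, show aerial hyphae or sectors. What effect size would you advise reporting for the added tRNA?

The control plasmid carries the same tagged phosphoglycerate kinase reporter as the test plasmid, and that determines what the comparison measures. An extra copy of an abundant glycolytic enzyme could conceivably burden cells or alter colony appearance. However, both groups express it from the same promoter, so any such effect is already included in the 10% baseline, along with the effects of transformation and selection.

To account for the gap, the reporter would have to be much more disruptive in the tRNA strains. There is little reason to expect that from a modest addition of a native enzyme. The added tRNA, by contrast, puts extra leucine at CUG positions in thousands of proteins, which is a far larger disturbance. Plating together and scoring blind also protect against differences in conditions and judgement. The increase can be attributed to the added tRNA.

I would report an absolute increase of 30 percentage points in colonies with aerial hyphae or sectors, from 10% to 40%, which is a fourfold frequency relative to the reporter-only control. That corresponds to about 1,200 versus 300 of the 3,000 colonies scored in each group.

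Calculate the 95% confidence interval from the six transformant proportions per group, since colonies from one transformant are not independent biological replicates, and plot those twelve values. The interval's width will depend on their spread, but the effect estimate is 30 percentage points, or fourfold.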